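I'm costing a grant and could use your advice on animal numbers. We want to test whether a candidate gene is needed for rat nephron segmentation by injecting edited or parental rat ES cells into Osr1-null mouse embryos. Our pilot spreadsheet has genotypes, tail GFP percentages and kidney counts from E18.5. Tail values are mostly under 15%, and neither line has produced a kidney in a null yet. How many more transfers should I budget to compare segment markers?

Budget for an E13.5 pilot first, because more E18.5 litters may never supply kidneys. Rescue starts around 30–40% tail GFP, and embryos that chimeric seem to be lost after E14.5 at the latest. Those figures are tentative, so chart kidney count against tail GFP in nulls for each line. Then divide the rescued embryos you need by the pilot's rescued embryos per transfer. Compare lines at similar chimerism, or poor contribution could masquerade as a gene effect. Score segmentation after five to seven days of filter culture in DMEM with 10% serum.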